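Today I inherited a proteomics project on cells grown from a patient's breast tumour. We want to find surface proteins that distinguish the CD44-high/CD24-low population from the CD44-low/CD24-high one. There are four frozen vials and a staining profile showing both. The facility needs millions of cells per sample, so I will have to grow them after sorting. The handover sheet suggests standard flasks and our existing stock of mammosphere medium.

What matters most is that each flask still holds its original population at harvest. The suggested conditions put that at risk. Attached in mammosphere medium, ras-transformed mammary stem-like cells give rise to CD44-low/CD24-high cells inside two weeks, which would blur my protein differences. Their sorted non-stem counterparts do not survive. Enrichment in floating spheres mostly reflects selective death, so it offers no reassurance.

Both fractions of that model can stay true for around a month on plastic in 1:1 DMEM:F12 plus foetal calf serum (10%), EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL). Experience elsewhere is inconsistent, though, and patient cells may differ.

I will spend one vial finding out. After sorting beyond 99.5% purity, I will compare viability, markers and morphology over 14 days in that recipe and in MEGM with pituitary extract, which might also work. Whichever preserves both gets scaled up, with passaging matched to growth. I will confirm sphere re-formation separately and repeat flow against unsorted cells weekly and at harvest.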